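A quick fluorescence ratio is supposed to tell an ecologist whether stored algae are still photosynthesising. After long darkness it can look healthy although electron transport is undetectable. It reports the potential of whatever machinery still glows, and never makes that machinery work under sustained light. In any field, a sign of readiness can outlast the ability to perform.

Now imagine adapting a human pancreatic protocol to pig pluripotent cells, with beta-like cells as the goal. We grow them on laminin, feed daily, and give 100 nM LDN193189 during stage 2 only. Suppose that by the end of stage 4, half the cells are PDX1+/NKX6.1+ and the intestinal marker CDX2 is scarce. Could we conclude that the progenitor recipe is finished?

Notice that nobody has yet asked these cells to do anything. When success takes further steps, a snapshot misses failures in those steps and so overstates it. The stage 4 profile is our fluorescence ratio, and endocrine induction is switching on the light. We might lock in a poor recipe and spend months adjusting later stages.

Looking at CDX2 is sensible. Without BMP inhibition, it can appear inside human double-positive cells and accompany very low endocrine yield. But here is something no analogy would tell you. In human cultures, sustained Noggin and brief early LDN193189 both lower CDX2, and only Noggin improves differentiation. Whether compound or timing explains this is unresolved, and for pig cells it is only grounds for suspicion.

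So compare your LDN193189 pulse with no inhibitor and with 50 ng/mL Noggin over stages 2–4. Measure CDX2 within the PDX1+/NKX6.1+ gate, then induce all three alike. Read NEUROD1 and NKX2.2 after about three days, and accept a recipe only on its C-peptide+/NKX6.1+ output.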